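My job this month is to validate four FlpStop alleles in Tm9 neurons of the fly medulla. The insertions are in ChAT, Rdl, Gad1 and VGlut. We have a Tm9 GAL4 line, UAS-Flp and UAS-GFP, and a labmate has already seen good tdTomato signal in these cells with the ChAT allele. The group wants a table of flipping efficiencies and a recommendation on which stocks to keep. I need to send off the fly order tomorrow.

Before ordering, I should ask what Tm9 does with each host gene. The tdTomato has its own UAS, but a reporter inside an unused locus can stay dark even with GAL4 and Flp present. If I just counted red cells, I might throw away two good stocks.

1. I will confirm expression from transcript data. Tm9 is cholinergic, so ChAT should be on, and Gad1 and VGlut should be off. Rdl encodes a receptor, so I must look it up separately. A cholinergic cell can perfectly well receive GABA.
2. I will write down a prediction for each allele. ChAT, and Rdl if expressed, should label roughly 70 to 95 percent of cells. Gad1 and VGlut should label few or none.
3. I will add nSyb-GAL4 to tomorrow's order and cross it, with UAS-Flp, to Gad1, VGlut and any other allele that turns out dark. A sound allele should give its own reproducible pattern, so I will not demand that every neuron be red.
4. I will run all four Tm9 crosses alongside these, with ChAT as the positive control for the driver, Flp and staining.
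5. For each brain, I will divide double-positive cells by GFP-positive cells. The column heading will be "labelled fraction", since this is only a lower bound on inversion.
6. If an allele is dark in Tm9 while both controls work, I will record zero and keep the stock. If it is also dark with nSyb-GAL4, I will check the stock and cross. If ChAT fails, I will check the driver, Flp and staining.

Silencing is only the likely explanation, and the evidence covers very few loci and cells, so my controls have to settle the matter for Tm9. If the group needs to know whether the dark cells flipped, I will sort them for orientation-specific PCR.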